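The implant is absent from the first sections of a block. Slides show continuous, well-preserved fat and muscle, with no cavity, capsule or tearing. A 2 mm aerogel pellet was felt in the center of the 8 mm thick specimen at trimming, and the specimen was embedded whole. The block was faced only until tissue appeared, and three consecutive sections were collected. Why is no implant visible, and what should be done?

The sections are almost certainly too shallow. A 2 mm pellet centered in an 8 mm specimen starts about 3 mm below the surface, and three consecutive sections sample only about 15 µm of the outermost tissue. Intact fat and muscle are exactly what should appear there. A pellet that had dissolved or fallen out at this level would have left a cavity, usually with a tissue rim.

Cut deeper into the same block. Trim away about 2 mm in 10 to 20 µm steps, tracking the distance by the microtome counter or by counting turns. Then take a section every 100 to 200 µm, since processing shrinks tissue and the pellet may be nearer than calculated. Watch the block face for a round patch of different color or texture, and check sections unstained with the condenser lowered, or with a quick toluidine blue stain.

Stop coarse trimming as soon as capsule or implant appears. Chill the block, move to a fresh stretch of blade and cut slowly at 4 to 5 µm, keeping spare sections at each level. If the pellet is polyurea-crosslinked silica aerogel, use egg albumin-coated glass slides and stain a trial section first, because it readily lifts off charged, silane and poly-L-lysine slides during staining. The widest profile lies about 1 mm beyond the first contact and is best for measuring capsule thickness, which glancing cuts exaggerate. If the aerogel crumbles or drops out on cutting, try 7 to 10 µm sections or a tape transfer. The surrounding capsule can still be assessed if only the cavity remains.

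An 8 mm specimen is thick for routine processing, so the center may be poorly infiltrated. If it becomes soft or greasy, stop, melt the block, trim surplus tissue to leave a 3 to 4 mm slab around the pellet, and reprocess it.

If nothing has appeared by about 4 to 5 mm, the pellet has probably shifted or the specimen is tilted. Continue the levels, or melt the block, locate the pellet by gentle palpation and re-embed it near the face. For future specimens, trim close to the implant and ink the side to be cut.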